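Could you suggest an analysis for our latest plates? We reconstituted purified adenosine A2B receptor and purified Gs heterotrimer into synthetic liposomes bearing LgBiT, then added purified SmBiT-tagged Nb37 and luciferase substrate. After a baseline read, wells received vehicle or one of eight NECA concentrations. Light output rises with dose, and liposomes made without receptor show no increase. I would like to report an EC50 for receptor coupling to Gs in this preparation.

You can go ahead with an ordinary concentration-response analysis. In cells, A2B also activates Gq/11, which adds to Nb37 recruitment and has to be blocked before the signal is assigned to Gs. Your liposomes were built from purified components, and Gs is their only G protein. There is no Gq/11 contribution to remove, so you need no inhibitor arm.

1. Scale each well to its own average reading before the addition.
2. Subtract the average scaled vehicle trace at every time point to account for drift.
3. Look over the complete traces and choose one window for all doses, preferably after the responses have leveled off.
4. Plot the mean response in that window against log NECA concentration and fit a four-parameter logistic curve. Make sure your doses define both plateaus.
5. Fit independent reconstitutions separately, and summarize their log EC50 values with a confidence interval.

Report the result as NECA's potency for A2B coupling to Gs under these conditions. Include the Nb37 and nucleotide concentrations, since both can influence the apparent potency.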